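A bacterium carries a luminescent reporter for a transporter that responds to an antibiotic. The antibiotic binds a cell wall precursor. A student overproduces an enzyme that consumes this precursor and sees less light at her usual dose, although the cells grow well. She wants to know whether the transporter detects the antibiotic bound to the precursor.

**Does dimming answer her question?**

No. Such overproduction can halve output nonspecifically, even with normal growth and viability.

**What should she do instead?**

She should accumulate the precursor by deleting its main consuming enzyme, then collect full subinhibitory dose-response curves for mutant and parent. Scaling each from its own minimum to maximum lets her compare half-maximal doses (EC50).

**What would support precursor dependence?**

The EC50 should fall for this antibiotic but hold steady for drugs activating the transporter through other targets. Results vary between laboratories, so she must check both predictions in her organism.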